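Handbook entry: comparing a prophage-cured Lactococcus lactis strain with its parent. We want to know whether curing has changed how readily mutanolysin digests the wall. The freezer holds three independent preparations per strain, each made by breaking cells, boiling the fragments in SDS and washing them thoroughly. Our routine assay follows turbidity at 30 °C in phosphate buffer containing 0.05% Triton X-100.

Detergent can conceal a strain difference when intact cells are lysing themselves, because it permeabilizes the membrane on which the difference may depend. Such work calls for 30 °C and 37 °C, each with and without Triton. These fragments have already lost their membranes in boiling SDS, and added enzyme drives the digestion, so use the routine assay.

1. Suspend every preparation in the usual buffer at the same OD600, so that the enzyme meets similar amounts of wall.
2. Add an equal dose of mutanolysin from one stock, since batches vary in activity.
3. Include wells without enzyme and shake before readings, so that settling is not mistaken for digestion.
4. Follow OD600 at 30 °C often enough to capture the early decline, because different rates can reach the same endpoint.
5. Subtract blanks and calculate 100 × (1 − ODt/OD0), which expresses the loss at time t as a percentage of starting turbidity.
6. Judge the strain gap against the spread among preparations. Matching curves with clear digestion support similar susceptibility to this enzyme.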